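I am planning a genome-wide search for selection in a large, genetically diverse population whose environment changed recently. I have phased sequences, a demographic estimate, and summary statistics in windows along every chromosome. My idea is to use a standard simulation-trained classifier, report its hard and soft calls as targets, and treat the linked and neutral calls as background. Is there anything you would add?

An allele partway through a hard sweep sits on one common haplotype among many diverse ones, much like the pattern found beside a completed sweep. This is probably why classifiers trained only on fixation mostly call such sites linked, even at dead center, and only occasionally soft. Your background could therefore contain many current targets.

Give the model nine classes by including incomplete hard sweeps, incomplete soft sweeps, and regions linked to each. Begin with about 2,000 simulations per class under your demography, matching your data's masking and polarization errors. Use 11 subwindows, with selection in the central one or, for linked examples, a random flank. Let incomplete sweeps end uniformly between frequencies of 0.20 and 0.99. Include iHS and SAFE summaries, normalize all statistics across subwindows, and train a convolutional network.

Detection of incomplete hard sweeps should go from a minority to a clear majority, with the original classes hardly affected. Incomplete soft sweeps remain harder. Reports are not unanimous, so confirm the benefit against your standard model using a held-out confusion matrix.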